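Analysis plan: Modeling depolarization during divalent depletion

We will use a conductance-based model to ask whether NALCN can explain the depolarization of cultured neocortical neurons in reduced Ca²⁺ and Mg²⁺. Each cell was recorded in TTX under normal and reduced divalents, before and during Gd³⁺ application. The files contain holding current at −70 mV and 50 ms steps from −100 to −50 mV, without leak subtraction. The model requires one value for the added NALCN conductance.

The conductance will come from the −100 mV step. Near rest, reduced divalents can recruit a voltage-dependent outward current that is also Gd³⁺-sensitive. Using holding current could therefore shrink the input as much as threefold and make the model wrongly dismiss NALCN.

From each step's final 5 ms, we will compute D(V), the reduced-minus-normal current without Gd³⁺ minus the same difference with it. Taking reversal as 0 mV, the input is g = D(−100)/(−100 mV), equivalent to 0.7 × D(−100) at rest. We will tabulate measured D(−70) alongside it and treat reversal far below 0 mV as contamination. Cells whose D(V)/V fails to level off at the negative end will be classed as unresolved.

This input assumes ohmic behavior and will not serve as a maximum. In cell lines, hyperpolarization can reduce NALCN conductance, so we will inspect traces for inward decay and simulate up to three times g even if none appears. We will also simulate smaller values, because Gd³⁺ is nonselective. Any conclusion that changes across this range will be reported as undecided.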